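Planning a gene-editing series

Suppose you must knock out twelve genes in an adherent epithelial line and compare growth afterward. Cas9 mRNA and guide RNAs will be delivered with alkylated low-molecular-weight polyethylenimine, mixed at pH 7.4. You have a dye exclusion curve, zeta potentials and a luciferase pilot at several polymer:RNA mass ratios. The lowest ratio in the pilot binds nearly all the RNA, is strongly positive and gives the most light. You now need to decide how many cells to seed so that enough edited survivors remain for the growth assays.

Most people would plan around the lowest ratio, expecting the least polymer to spare the most cells. Yet a lipid-modified polycation can need more polymer to stay dispersed than to bind RNA. A preparation with near-complete encapsulation and a zeta potential above +40 mV may consist of micron-sized aggregates. These probably settle onto the monolayer and raise the delivered dose, making it both brighter and more toxic than preparations with far more polymer. Any estimate of survivors must therefore begin with size.

1. Locate the ratio where dye exclusion levels off. Prepare about two, four and eight times that ratio at a fixed RNA dose, along with your pilot favorite. Even twice the threshold may aggregate.
2. Measure every diameter after the real complexation time, ideally also in culture medium, and measure viability in parallel. Treat micron-sized material as suspect, whatever its charge or polydispersity index.
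3. Remake any aggregating ratio in buffer near pH 5.4, which protonates more amines. Keep polymer and RNA amounts unchanged, and include buffer-only and polymer-only wells. Smaller particles together with better survival implicate aggregation.
4. Image labeled RNA at about 4, 8 and 24 hours. Large puncta and early uptake support settling.
5. Compare editing among the dispersed, well-tolerated preparations. A severalfold loss of reporter signal may cost only a modest amount of editing. Try raising the ratio before adopting acidic mixing, which can reduce editing.

Then estimate the cells to seed as the number of edited cells required, divided by the product of the surviving fraction, the edited fraction and the expected fold expansion. All three should come from the chosen preparation.

The evidence for this behavior is narrow, and settling is inferred, so establish thresholds in your own line. If every preparation is dispersed, free polymer may be what limits survival.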